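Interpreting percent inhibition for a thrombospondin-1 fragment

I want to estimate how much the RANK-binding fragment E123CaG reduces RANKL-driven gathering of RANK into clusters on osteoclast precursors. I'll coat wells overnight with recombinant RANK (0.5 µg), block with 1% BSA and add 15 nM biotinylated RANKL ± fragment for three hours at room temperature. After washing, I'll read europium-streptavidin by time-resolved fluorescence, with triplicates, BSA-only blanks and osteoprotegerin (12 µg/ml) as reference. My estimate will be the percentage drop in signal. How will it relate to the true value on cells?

The europium signal counts biotinylated RANKL retained by RANK adsorbed to plastic. Clustering involves a further step, in which a bound RANKL trimer recruits receptors diffusing in the membrane and these complexes gather into larger assemblies. Adsorbed RANK cannot diffuse, so its spacing is fixed before either ligand or fragment arrives.

The main risk is therefore that the fragment acts at a step the plate lacks. For the two percentages to agree, it would have to work almost entirely by preventing ligand binding, and binding to RANK does not establish that. A bulky fragment attached outside the ligand site could keep receptors apart while still allowing RANKL to bind. Clustering could then fall substantially with no drop in fluorescence, making the error as large as the whole effect. Osteoprotegerin would not expose this problem, because it sequesters RANKL and should suppress the signal regardless of how the fragment works.

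A second risk applies even if the fragment does compete. Densely coated RANK lets trimeric RANKL hold several receptors at once, and three hours with 15 nM ligand favors this tight attachment over a weaker competitor. That could reduce apparent inhibition appreciably, although it matters less than the missing clustering step.

The percentage drop thus estimates inhibition of RANKL binding and cannot be converted into inhibition of clustering. If the fragment does reduce clustering, the plate will most likely underestimate the effect, and may read near zero while osteoprotegerin inhibits strongly. It remains useful as a competition test, but the desired value needs intact precursors, for example with FRET between labeled RANK molecules or single-molecule imaging during the first minutes of stimulation. Unstimulated, fragment-only, RANKL-only and combined conditions should be compared, with surface RANK and bound RANKL measured in parallel.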